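Can a working test miss the very thing it tests for?

An enzyme used to detect galactose at the tips of sugar chains cuts ordinary standards. Some zebrafish egg chains end in galactose attached to another galactose, resist it, and are wrongly scored negative.

Likewise, staining for the protein TEX14 reveals most mature bridges between mouse germ cells but misses many young ones, which haven't accumulated it. Each test recognises only some forms of its target.

**Exercise**

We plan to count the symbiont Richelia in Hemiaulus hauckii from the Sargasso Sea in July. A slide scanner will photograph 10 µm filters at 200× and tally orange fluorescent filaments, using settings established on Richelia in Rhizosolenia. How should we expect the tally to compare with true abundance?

**Solution**

The detector is tuned on one form and applied to another, which will go uncounted if it lacks the recognised feature. Rhizosolenia supplies the ordinary standard, while the H. hauckii symbiont might be the resistant chain or unstained bridge. Suspect an undercount, possibly a false absence.

In North Pacific blooms near 30°N, Richelia in H. hauckii can fluoresce only red and be hidden on filters despite occupying over 99% of hosts. Atlantic populations may differ, so compare filters with intact and crushed live cells on glass at the first station. Count hosts before gently crushing them, disperse their contents, and use red-passing optics to find filaments with terminal heterocysts. If symbionts are orange and the preparations agree, filter counts will serve. Otherwise, multiply mean heterocysts per crushed host by hosts per litre from the filters.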